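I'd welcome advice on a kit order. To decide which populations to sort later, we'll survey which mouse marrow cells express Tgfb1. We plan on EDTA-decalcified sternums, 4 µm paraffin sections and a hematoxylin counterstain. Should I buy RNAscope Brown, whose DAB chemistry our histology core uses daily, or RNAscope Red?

Acid damage to RNA is the usual concern with bone, but your EDTA avoids it.

The choice matters because you'll be excluding candidates for showing nothing against a dark backdrop. Under those conditions, the most prominent source tends to pass for the only one. With marrow nuclei packed together and stained blue, brightfield will show Tgfb1 in megakaryocytes and conceal it in many smaller cells. You would probably leave real expressers off your sorting list.

Order Red, because its precipitate also fluoresces, which DAB's doesn't. Take a brightfield picture for morphology, then capture the same field through a TRITC/Cy3 filter and count the dots there. Set your cutoff on a matched dapB negative control at identical exposure, and distrust anything diffuse or also visible in green, since bone and red cells autofluoresce. You'll need markers to name most lineages. Drop a population only if it stays below the cutoff in fluorescence and a positive probe shows preserved RNA.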